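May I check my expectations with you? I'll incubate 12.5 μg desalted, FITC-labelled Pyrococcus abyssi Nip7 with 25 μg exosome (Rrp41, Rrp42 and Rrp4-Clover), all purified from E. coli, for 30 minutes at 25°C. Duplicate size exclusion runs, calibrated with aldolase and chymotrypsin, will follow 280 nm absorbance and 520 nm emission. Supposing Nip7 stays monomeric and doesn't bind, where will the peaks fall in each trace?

You should get two peaks at the same positions in both traces: the exosome well ahead of aldolase (158 kDa), and free Nip7 near or just after chymotrypsin (25 kDa). Three copies of each subunit, counting Clover, come to roughly 350 kDa, while Nip7 is roughly 20 kDa, and both absorb at 280 nm.

Now, would 520 nm pick out Nip7 alone? No, because Clover emits at about 515 nm and its excitation overlaps fluorescein's. The exosome peak will therefore fluoresce with no Nip7 bound, which could easily look like binding. I'd relabel Nip7 with a far-red dye such as Cy5, or use Rrp4 without Clover, and run each partner alone too.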